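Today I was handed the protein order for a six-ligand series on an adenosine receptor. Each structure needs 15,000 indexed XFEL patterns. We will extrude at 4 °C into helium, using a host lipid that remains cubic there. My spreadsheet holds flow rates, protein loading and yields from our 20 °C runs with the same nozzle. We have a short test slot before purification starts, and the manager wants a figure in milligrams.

Warm yields could make me overorder. Cold cubic phase can stiffen, broaden and clump under the pulses, perhaps doubling hits. Overlaps eat part of that gain, so I cannot simply halve the order either. With so little precedent, I will use the test slot to film the irradiated cold stream and measure Y, the indexed frames per collected frame. I then need 90,000/Y shots. Dividing by pulse rate gives time, and multiplying that by flow rate and protein per volume gives milligrams, to which I will add loading losses.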